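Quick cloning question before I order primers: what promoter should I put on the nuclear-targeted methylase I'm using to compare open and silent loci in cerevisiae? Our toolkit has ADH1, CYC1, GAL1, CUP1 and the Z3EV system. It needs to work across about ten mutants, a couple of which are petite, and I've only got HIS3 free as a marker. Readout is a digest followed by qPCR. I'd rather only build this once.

Use Z3EV. It lets you tune both dose and timing with estradiol in glucose, so it suits the petites too. You need that control because methylation accumulates, and prolonged expression pushes open and silent loci towards the same plateau. ADH1 and CYC1 give you no pulse, CYC1 also depends on respiratory state, GAL1 is unreliable in petites, and CUP1 is leaky.

Unless your strains already carry the Z3EV activator, put it and the methylase cassette on one HIS3 integrating vector, with separate terminators. Check your his3 allele before ordering, because his3Δ200 lacks the homology for ordinary integration at HIS3 and you would need arms for another site. Confirm single-copy integration, and put unique restriction sites around the promoter in case you need to swap it.

Pilot in wild type and a sir mutant with 0, 1, 10 and 100 nM estradiol, sampling at 30, 60 and 120 minutes. Choose a condition where the open locus is still gaining methylation, roughly half methylated. If the uninduced background is high, add a degron to the methylase.

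Across the panel, include time zero and normalise to an open reference locus in each strain. Petites often upregulate drug efflux pumps and grow slowly, so the same estradiol dose may not give the same methylation.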